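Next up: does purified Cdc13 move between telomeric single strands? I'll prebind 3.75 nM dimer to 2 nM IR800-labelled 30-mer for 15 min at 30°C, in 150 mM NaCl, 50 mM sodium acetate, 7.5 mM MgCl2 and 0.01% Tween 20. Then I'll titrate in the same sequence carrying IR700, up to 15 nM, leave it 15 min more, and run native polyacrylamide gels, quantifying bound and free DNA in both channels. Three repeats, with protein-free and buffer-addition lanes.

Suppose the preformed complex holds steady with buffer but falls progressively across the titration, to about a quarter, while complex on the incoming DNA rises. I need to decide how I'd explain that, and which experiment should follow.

I'd conclude that Cdc13 redistributes between telomeric strands within 15 minutes, and next measure how its departure rate depends on competitor concentration.

Loss in one channel with gain in the other shows that protein reaches the incoming DNA at the original strand's expense. Spare protein could form some IR700 complex, but wouldn't empty the IR800 one. The size also fits simple sharing: 3.75 nM dimer over 17 nM total DNA gives roughly 22% occupancy, assuming one strand per active dimer.

The route remains open. Cdc13 could let go and rebind, or the incoming strand could invade the complex and take it directly. The steady buffer lane fits both, since released protein would just rebind IR800 DNA.

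I'll therefore chase with unlabelled 30-mer at several concentrations, all sufficient to block rebinding, say 50 nM to 2 µM, following decay from seconds onward, ideally by fluorescence anisotropy. A constant rate would indicate spontaneous dissociation, while a rate that climbs with competitor would support direct transfer or facilitated dissociation.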